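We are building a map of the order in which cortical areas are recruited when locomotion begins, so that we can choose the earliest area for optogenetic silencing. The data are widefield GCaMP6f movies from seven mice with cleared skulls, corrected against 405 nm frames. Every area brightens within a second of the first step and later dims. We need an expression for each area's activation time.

The skull is still in the light path, and that can distort latencies. Fluorescence equals indicator brightness times transmission, so for small changes, ΔF/F ≈ calcium term + blood term. Here the blood term can itself jump at running onset and then sag. Subtracting 405 nm frames cancels it only if both wavelengths track blood proportionally, which is not assured.

Matched, identically processed GFP mice estimate the remainder. Time each area's GCaMP-minus-GFP trace, only where it clearly exceeds zero. Glass largely removes the jump, though not the sag. Evidence is sparse, so verify this with GFP.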